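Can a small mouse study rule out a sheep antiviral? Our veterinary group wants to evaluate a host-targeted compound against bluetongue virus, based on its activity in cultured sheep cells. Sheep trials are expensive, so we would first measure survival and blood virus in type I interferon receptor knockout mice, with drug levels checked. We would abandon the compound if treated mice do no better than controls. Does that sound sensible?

First find out whether it works in that strain's cells. Trifluoperazine inhibits dengue in normal macrophages yet fails in interferon-receptor-deficient mice and their macrophages, possibly for want of interferon signaling. Your compound might do so too.

Run compound against vehicle in knockout and wild-type bone marrow-derived macrophages. Measure viral RNA and infectious titer against each strain's own control, verifying cell health and viral replication.

If knockout cells respond, trust a mouse failure at adequate exposure. If only wild-type cells respond, withhold judgment and move to interferon-competent primary sheep cells.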